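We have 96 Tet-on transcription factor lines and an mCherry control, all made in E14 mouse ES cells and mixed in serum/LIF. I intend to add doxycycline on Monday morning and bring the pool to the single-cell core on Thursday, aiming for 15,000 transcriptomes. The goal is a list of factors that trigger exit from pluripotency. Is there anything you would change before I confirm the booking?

Change the booking to Tuesday morning. Your most effective factors should have shifted expression by then, and further waiting lets death and sluggish division thin out their cells.

A line's relative share shrinks roughly as exp(−Δr × t), where Δr is its net growth deficit and t is time. You have budgeted about 150 cells per line. One that falls behind by a doubling daily would supply around 75 on Tuesday but only 20 on Thursday. Use Thursday only as an extra collection for slow responders, and never let it cancel a Tuesday hit.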